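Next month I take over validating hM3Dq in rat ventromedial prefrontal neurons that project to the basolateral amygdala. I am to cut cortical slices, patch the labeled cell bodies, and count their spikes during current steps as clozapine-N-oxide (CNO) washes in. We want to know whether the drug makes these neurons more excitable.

Most people would simply compare firing before and during CNO. Is there a catch? Trouble arises at these neurons' amygdala terminals, where hM3Dq with CNO can depress evoked transmission. That result differs between labs and needs checking whenever terminal activation is the goal. But I'm treating cell bodies in cortical slices and counting their own spikes, so release in the amygdala cannot influence my readout. Somatic excitation with hM3Dq is sound. I'll run matched current steps, include receptor-free controls, and read a receptor-specific increase in firing as excitation.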